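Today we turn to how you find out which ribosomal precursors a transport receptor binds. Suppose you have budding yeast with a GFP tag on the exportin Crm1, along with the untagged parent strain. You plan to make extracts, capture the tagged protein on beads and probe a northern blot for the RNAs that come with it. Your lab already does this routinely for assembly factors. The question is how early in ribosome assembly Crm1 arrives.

Your most important decision is the binding buffer. You will be tempted by the usual Tris, potassium acetate, magnesium, DTT and Triton X-100. That serves assembly factors well, but with Crm1 it can leave every pre-rRNA at background, even nucleolar 35S.

So make a buffer suited to exportin interactions: 15 mM Na2HPO4 and 10 mM NaH2PO4 at pH 7.2, 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and protease inhibitors. You need no GTP-locked Ran, and the EDTA will not prevent recovery.

Chill the growing cells for five minutes with 0.1 mg/ml cycloheximide. Break them in 20 mM HEPES at pH 7.5, 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide. Clear the extract, and mix 15 A260 units in 250 µl with 500 µl of your phosphate buffer containing RNase inhibitor, bringing NP-40 Alternative to 0.2% final. Bind to 25 µl of anti-GFP beads for two hours at 4°C, then wash four times in phosphate buffer with 0.2% NP-40. Use a fifth of the beads to check the bait, and extract RNA from the remainder.

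You should see 35S, 27S, 20S and 25S enriched over the untagged strain. To check specificity, treat the 90S factor Pwp2 identically. It should bring down 35S and 23S, but no 20S, 27S or 25S. And if Crm1 comes down without its known cargoes, pre-40S and pre-60S, you can conclude nothing from other missing partners. Split one extract and compare the complete buffers.

The evidence here is limited and qualitative, and we don't know which ingredient matters, so adopt the entire recipe. Finally, keep magnesium for gradients, structural work and routine assembly factor purifications, because coprecipitation in EDTA doesn't prove that a particle is intact.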